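Any treatment that extracts or digests can take more than you intended, and fragile things go first. Consider RNA–DNA hybrids in yeast. Capture them from purified DNA, and a steadily expressed gene gives a good signal while a freshly induced gene can give none. Its hybrids probably fall apart during preparation.

Or consider schistosome larvae, treated with protease to let antibodies in. A tubulin antibody lights up their excretory cilia but often leaves the nerves dark, probably because its binding sites there have been digested. In both cases, a durable signal makes a damaged sample look trustworthy.

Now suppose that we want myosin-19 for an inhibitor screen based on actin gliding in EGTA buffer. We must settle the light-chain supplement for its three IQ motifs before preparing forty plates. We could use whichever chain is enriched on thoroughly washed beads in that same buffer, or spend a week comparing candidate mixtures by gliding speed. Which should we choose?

The first route lets a separation decide what belongs in the complex. Matching the buffers doesn't protect us, since each wash removes free protein and a departed chain isn't replaced. The regulatory light chain endures, like the stable hybrids and the bright cilia. Calmodulin goes missing, probably by simple dissociation in this case. We would screen against a partly assembled motor running at under half speed.

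A washed pulldown in EGTA shows you the firmest binder, even though calmodulin seems to hold two of this motor's three sites when it works in EGTA. So spend the week. Gather candidates in both 1 mM EGTA and 1 mM calcium, which happens to recover calmodulin with myosin-19. Titrate the chains individually and together, taking calmodulin from 0 to 10 µM. Expect excess regulatory chain to cost roughly a third of the restored speed, probably by competing for sites. For the screen, coexpress that chain, leave out calcium, which also slows the motor, and put saturating calmodulin in every well.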